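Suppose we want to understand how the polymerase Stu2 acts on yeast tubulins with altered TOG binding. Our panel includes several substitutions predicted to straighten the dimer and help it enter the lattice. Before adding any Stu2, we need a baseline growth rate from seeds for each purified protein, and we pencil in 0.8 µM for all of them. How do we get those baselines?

We begin by finding out where each protein grows. A single shared concentration may cost us the most interesting mutants, because active tubulin that assembles eagerly can be unmeasurable where wild type behaves nicely. Think of β-T238A. At wild-type concentrations it nucleates excessively. At about a third of those you can measure it, but wild type no longer grows.

So take each mutant, unmixed, down a concentration ladder to around 0.1 µM, keeping a wild-type control beside it. Where both grow, compare rates directly. Where they share no usable concentration, plot rate against concentration and compare the fitted slopes.

For a mutant that fails on every rung, try half mutant and half wild type, against pure wild type at the same total. Pick totals at which the wild-type portion cannot grow by itself, and test that portion separately. This gets α-V410A growing, although how widely it applies remains an open question.

Use a pure baseline whenever you can get one. Otherwise, label the baseline, and every Stu2 measurement built on it, as coming from the blend.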